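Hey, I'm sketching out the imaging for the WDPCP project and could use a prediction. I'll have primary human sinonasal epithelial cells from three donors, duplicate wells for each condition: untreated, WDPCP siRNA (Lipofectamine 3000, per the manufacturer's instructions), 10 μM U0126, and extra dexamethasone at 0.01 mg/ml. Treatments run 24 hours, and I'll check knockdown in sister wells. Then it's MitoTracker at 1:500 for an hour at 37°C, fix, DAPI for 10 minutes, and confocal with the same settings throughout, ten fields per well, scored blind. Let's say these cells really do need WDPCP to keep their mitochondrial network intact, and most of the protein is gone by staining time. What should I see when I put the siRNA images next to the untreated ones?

The fixable MitoTracker dyes accumulate in polarized mitochondria and bind there, so the pattern gives you network shape, while brightness loosely reflects membrane potential and mitochondrial mass. Lipofectamine can stress primary cells a little, and your untreated wells don't share that exposure. At standard doses, though, it usually leaves the network largely tubular, and any effect would push the same way as the knockdown, so the prediction holds. A non-targeting siRNA well would let you measure its share.

Untreated cells should show elongated, branching tubules running from around the nucleus out into the cytoplasm. Beside them, the siRNA cells should look fragmented, with short rods and dots, fewer connections and patchier coverage, perhaps clumped near the nucleus. They may also be dimmer if membrane potential falls, but shape is the firmer prediction. Expect some normal-looking cells among them, since transfection is uneven, and mostly intact nuclei by DAPI. Your blind scoring should give a higher fraction of cells with disrupted networks in all three donors.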